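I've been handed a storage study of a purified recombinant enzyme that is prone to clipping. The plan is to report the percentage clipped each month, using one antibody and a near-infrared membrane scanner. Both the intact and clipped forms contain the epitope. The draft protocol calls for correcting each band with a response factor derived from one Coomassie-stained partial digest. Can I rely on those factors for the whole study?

Uncorrected, antibody signals can distort proportions, as they do for purified junctophilin-2 fragments. Our enzyme might escape that, but a linear scanner won't ensure it. Calibration seems worth trying, though I can't assume factors from one digest will suit another.

I'll stain and blot matching dilutions, estimating moles as stain intensity over sequence mass. If the ratios agree, raw fractions will do. Otherwise, I'll divide each band by its signal per mole and test that correction on an independent digest. Until it passes, I'll track each band only against itself from month to month.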